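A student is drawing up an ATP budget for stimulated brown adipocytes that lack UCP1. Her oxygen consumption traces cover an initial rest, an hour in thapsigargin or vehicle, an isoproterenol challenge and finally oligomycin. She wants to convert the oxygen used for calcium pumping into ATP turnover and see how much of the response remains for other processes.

**Which readings should feed the budget?**

She needs mean rates before the drug (B), after it (D) and at the stimulated peak (P). The fraction to carry forward is 1 − (P − B)drug / (P − B)vehicle.

**Why not use P − D?**

Thapsigargin can elevate D without altering P. That whole elevation would be booked as calcium pumping, shortchanging every other process.

**What if only P − D decreases?**

She has no demonstrated calcium cost to enter. Assigning one requires P − B to fall in otherwise healthy cells.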